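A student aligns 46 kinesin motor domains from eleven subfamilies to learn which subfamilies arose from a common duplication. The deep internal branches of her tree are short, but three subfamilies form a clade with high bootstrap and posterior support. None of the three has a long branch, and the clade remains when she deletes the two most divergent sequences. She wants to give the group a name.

**1. How can a tree like this arise?**

The subfamilies may be relatives. Alternatively, their faster relatives attracted one another, leaving these three united by ancestral residues. Moderate rate differences may suffice, so deleting two extremes settles little.

**2. What should she measure?**

She needs divergence rankings independent of her tree. She should count each sequence's unique substitutions at nearly invariant columns. She should also add 100 random sequences of matching length and average composition, one at a time, running parsimony with 20 addition orders. These tend to join divergent branches. Crucially, she must remove branches attracting at least 5% and repeat for about four rounds, since extremes mask moderate cases. With few taxa left, ranks replace this heuristic cutoff. Finally, she repeats both measures using each remaining subfamily's slowest member.

**3. When should she withhold the name?**

If her three subfamilies consistently rank slowest, divergence alone predicts the clade. It is then indistinguishable from artifact, though not disproved, and needs corroboration from shared indels or intron positions.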